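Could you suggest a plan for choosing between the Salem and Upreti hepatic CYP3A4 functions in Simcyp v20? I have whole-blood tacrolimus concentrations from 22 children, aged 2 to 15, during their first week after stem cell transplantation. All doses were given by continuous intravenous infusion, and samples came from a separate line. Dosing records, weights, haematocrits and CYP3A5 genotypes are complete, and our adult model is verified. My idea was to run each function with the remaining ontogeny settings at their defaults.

Your two runs are the right comparison. Switching the liver function causes trouble when a drug is swallowed and heavily metabolised in the gut wall, because v20 couples Salem to a maturing intestinal curve and Upreti to no intestinal ontogeny. For oral tacrolimus, the gut curve has to be set by hand and tested separately. Your patients received infusions, so their doses bypassed intestinal first pass. Total AUC is dose/CL, and the fraction escaping the gut does not enter it.

You can proceed in the ordinary way.

1. Match the virtual population to your patients' ages, weights, haematocrits and genotypes. Enter the actual infusion histories, including rate changes, and account for interacting medicines such as azoles.
2. Simulate once with Salem and once with Upreti. Keep the compound file and CYP3A5 ontogeny the same, and accept the intestinal defaults.
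3. Export hepatic CYP3A4 abundance and clearance against age. Upreti rises above adult levels in early childhood, so it should give faster clearance and lower concentrations at those ages.
4. Work out FE = predicted/observed for each child's concentrations at the real sampling times, and for AUC over the sampled interval.
5. Summarise the direction of error with 10^mean(log10 FE) and its size with 10^mean(|log10 FE|). A size of 2 or less is acceptable, and 1.25 or less is good.
6. Fit a line to FE against age, and choose the function with low error and a nearly level line. Look closely at the younger children, where the functions differ most.

Experience with these functions varies among laboratories, so check your choice in further patients if you can. If you later model the switch to capsules, intestinal ontogeny will need its own assessment at that point.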